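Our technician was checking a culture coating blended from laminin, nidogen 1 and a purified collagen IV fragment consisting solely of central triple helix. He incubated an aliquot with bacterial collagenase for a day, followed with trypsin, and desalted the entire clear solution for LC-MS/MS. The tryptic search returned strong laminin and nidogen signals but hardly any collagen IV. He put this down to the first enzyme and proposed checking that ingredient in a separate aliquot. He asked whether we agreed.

His explanation is sound for this blend. The same words would deserve a challenge if he had digested native retinal vessel basement membranes and kept everything. Native collagen IV carries globular NC1 domains that withstand collagenase, and these are the likely reason it still ranks near the top in an ordinary tryptic search of such material.

The ingredient in his coating contains only the central helix. There were no NC1 domains in the tube, so keeping the whole solution could not preserve any signal from them. Collagenase reduces the helix to short pieces, most of which lack the ends that a tryptic search requires. Near disappearance is the expected outcome, and it says little about whether the right amount was added.

He should record laminin and nidogen as detected and carry on with his separate check. For that, he can heat-denature a fresh aliquot, reduce and alkylate it, and digest it with trypsin alone, allowing for hydroxyproline in the search. Running the fragment stock alongside it will show which peptides to look for.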